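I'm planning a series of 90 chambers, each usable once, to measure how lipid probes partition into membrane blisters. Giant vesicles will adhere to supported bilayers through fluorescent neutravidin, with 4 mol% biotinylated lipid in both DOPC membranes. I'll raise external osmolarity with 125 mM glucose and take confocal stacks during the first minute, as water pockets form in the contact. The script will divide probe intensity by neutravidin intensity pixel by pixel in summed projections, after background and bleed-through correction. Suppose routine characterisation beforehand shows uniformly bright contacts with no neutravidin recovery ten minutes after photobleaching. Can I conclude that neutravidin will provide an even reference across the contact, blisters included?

The ratio reports probe enrichment only if neutravidin signal remains proportional to the amount of membrane in each pixel after blisters form. Background and bleed-through are already corrected, and uniform initial brightness rules out patchy adhesion. The absence of recovery over ten minutes also makes diffusive redistribution within one minute negligible in a resting contact.

However, photobleaching tests mobility without a load, whereas the osmotic step drives water into the contact and forces the membranes apart. A neutravidin bridge spans only a few nanometres, so it cannot remain intact across an optically visible pocket. Wherever a blister forms, the bridges must have been pushed aside, released a biotin or pulled a lipid anchor out. Their anchors sit in fluid DOPC, and immobility at 4 mol% biotin may simply reflect dense packing, which an advancing blister edge could disrupt.

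If bridges are displaced, the blister becomes dark in neutravidin and its rim may brighten. A probe with no preference would then appear enriched inside and depleted at the edge: halving the reference doubles the ratio. If bridges instead detach on one side, neutravidin might stay evenly spread, but it is no longer constrained as it was during the bleaching test. Even an unchanged layer on the supported bilayer would fail to track the extra membrane area that a sloping blister wall contributes to a summed projection.

These errors would coincide with the blisters and recur in every chamber, so 90 repeats would make a false enrichment look convincing. An even reference therefore cannot be inferred, and the risk of mistaking neutravidin loss for probe partitioning is substantial. The denominator should instead be a spectrally distinct, uniformly distributing lipid dye in the same membrane as the probe. Before committing the series, one or two chambers should be imaged through the glucose step to confirm that this dye's unratioed signal follows membrane geometry.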